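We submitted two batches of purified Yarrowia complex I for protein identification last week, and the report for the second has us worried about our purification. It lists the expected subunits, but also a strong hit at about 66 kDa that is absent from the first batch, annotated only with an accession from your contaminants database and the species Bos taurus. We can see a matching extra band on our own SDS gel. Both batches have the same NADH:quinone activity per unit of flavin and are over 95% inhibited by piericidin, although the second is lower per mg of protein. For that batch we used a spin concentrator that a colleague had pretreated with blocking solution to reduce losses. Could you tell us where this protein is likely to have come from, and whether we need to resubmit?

The extra protein is almost certainly bovine serum albumin (BSA) from the blocking solution used on the concentrator, and you shouldn't need to resubmit. BSA runs at about 66 kDa and is a standard entry in contaminant databases. The band on your own gel shows that it was present before the sample reached us. To confirm, ask your colleague what the solution contained and look up the accession, which for BSA is P02769 in UniProt.

Your purification looks sound. Unchanged activity per flavin and over 95% piericidin inhibition show that the complex is equally active, while BSA adds protein and so lowers the activity per mg. The subunit identifications remain valid.

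For routine assays, use the batch as it is and normalize to flavin. Albumin binds hydrophobic compounds, however, so remove it before careful inhibitor or quinone titrations, as well as for structural work. One size exclusion run in your usual detergent buffer, on Superose 6 for example, will separate it easily from complex I. Further spin concentration is unreliable for this, even with a 100 kDa cutoff.

Next time, use a fresh concentrator rinsed only with your detergent buffer. Resubmission would be worthwhile only if you need a formal purity record for the cleaned batch, or if the accession turns out not to be albumin.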